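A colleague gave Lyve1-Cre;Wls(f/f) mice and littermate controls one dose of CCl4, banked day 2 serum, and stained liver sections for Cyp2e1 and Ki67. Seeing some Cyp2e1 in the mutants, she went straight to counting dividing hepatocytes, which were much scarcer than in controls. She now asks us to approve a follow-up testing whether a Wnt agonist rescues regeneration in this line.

Approving this would treat low Ki67 as failed regeneration when there may have been nothing to replace. Prior endothelial Wls loss can prevent detectable injury from one CCl4 dose despite residual Cyp2e1. That evidence is limited, and other zonation mutants remain susceptible, so she should first compare ALT/AST and necrosis between genotypes. She should then use Cdh5-CreERT2;Wls(f/f) mice, giving CCl4 before three daily tamoxifen doses, with identically treated Cre-only controls and groups without CCl4. A rescue experiment is justified only if initial injury is comparable and regeneration still lags.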